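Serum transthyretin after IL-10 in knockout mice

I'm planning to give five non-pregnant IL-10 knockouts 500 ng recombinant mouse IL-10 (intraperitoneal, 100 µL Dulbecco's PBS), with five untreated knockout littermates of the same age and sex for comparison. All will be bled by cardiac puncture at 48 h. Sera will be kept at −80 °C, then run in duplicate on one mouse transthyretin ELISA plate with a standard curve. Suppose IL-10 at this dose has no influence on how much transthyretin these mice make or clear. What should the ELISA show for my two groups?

If IL-10 changes neither production nor clearance, the only remaining difference between the groups is the injection itself. Transthyretin falls during an acute-phase response, so it is reasonable to ask whether injecting one group and leaving the other untouched could lower it. That would take substantial inflammation lasting long enough to deplete the serum pool. One clean injection of 100 µL PBS causes brief stress and trivial tissue injury, and the fluid is absorbed within hours. Research-grade cytokine at 500 ng also carries roughly a tenth of a nanogram of endotoxin or less, too little to expect an effect at 48 h even in these sensitive mice.

Age, sex, genotype, storage and plate are shared. Any spontaneous colitis will add scatter among individuals without favouring either group, and with five mice each the means will not match exactly.

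The ELISA should show similar serum transthyretin in the two groups, with overlapping values, a treated-to-untreated ratio near 1 and no significant difference beyond the occasional chance result.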